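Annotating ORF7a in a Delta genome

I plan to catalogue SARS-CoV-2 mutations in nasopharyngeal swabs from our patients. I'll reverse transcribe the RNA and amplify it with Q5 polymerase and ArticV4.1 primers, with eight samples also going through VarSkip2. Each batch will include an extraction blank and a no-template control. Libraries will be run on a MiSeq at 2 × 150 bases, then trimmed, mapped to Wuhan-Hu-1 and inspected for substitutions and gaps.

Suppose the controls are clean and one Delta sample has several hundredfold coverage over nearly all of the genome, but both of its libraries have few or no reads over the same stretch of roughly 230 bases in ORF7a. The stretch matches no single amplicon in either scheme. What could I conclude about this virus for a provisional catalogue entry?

The first thing to weigh is whether the sequence is still present but failed to amplify. A mutation under a primer can knock out a tiled amplicon, and clean blanks would not reveal that. However, the resulting gap should follow the amplicon layout, covering whatever the neighbouring products do not reach. Your gap fits neither layout, and two different primer schemes would have to fail over the same interval in an otherwise well-covered sample. That is unlikely. The libraries do share their starting material, but RNA degradation or poor reverse transcription should give ragged or amplicon-sized losses, rather than the same sharply bounded hole.

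Mapping could also hide sequence that is present. For that to happen, about 230 bases would have to be so divergent or rearranged that reads could not align, and Delta's few ORF7a substitutions come nowhere near this. The likelier mapping problem is that reads crossing a real deletion are soft-clipped, so a small-variant caller misses it and the consensus shows a run of Ns. A deletion is also biologically plausible, since ORF7a is an accessory gene whose loss the virus can tolerate.

You can reasonably conclude that the dominant virus carries a deletion of about 230 bases in ORF7a. Enter it as "probable ORF7a deletion, approximately 230 nt, supported by two primer schemes, breakpoints provisional". It would remove over half of the 366-base gene and probably abolish normal protein function, but leave the reading frame unassigned until you have the exact length. Realigning your existing reads with a split-read aligner should reveal the same junction in both libraries, provided the deletion spares the flanking primer sites. A flanking RT-PCR with Sanger sequencing would confirm it for the final entry, and a few residual reads within the gap would not overturn the provisional call.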